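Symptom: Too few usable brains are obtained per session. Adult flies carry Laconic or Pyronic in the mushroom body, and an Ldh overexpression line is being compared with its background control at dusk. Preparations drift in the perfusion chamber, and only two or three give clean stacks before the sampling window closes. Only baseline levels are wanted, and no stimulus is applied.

Cause: The bottleneck is keeping brains alive, which a baseline comparison does not require. Although fixation might be expected to erase the signal, relative differences survive a short, cold treatment.

Remedy: Dissect the whole cohort in PBS at dusk, with the same brief delay for each brain. Immerse in ice-cold 4% paraformaldehyde for 30 to 45 minutes, holding the chosen time constant. Rinse and use a single mounting medium. Record donor and acceptor emission under 458 nm excitation, unmix background fluorescence, and obtain one YFP/CFP value per compartment per brain. With either sensor, the ratio falls as the metabolite rises.

Verification: The procedure has had little independent testing. Expose fresh Laconic brains to 40 mM lactate or PBS, then process them alongside the samples. If lactate fails to lower the ratio, do not interpret an absent genotype effect. If slides wait until morning, keep them and these controls together in darkness at 4°C. Ldh knockdown offers a further check, as it should raise the γ lobe Laconic ratio while sparing α.

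Limits: Kinetics and flux still require living tissue.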